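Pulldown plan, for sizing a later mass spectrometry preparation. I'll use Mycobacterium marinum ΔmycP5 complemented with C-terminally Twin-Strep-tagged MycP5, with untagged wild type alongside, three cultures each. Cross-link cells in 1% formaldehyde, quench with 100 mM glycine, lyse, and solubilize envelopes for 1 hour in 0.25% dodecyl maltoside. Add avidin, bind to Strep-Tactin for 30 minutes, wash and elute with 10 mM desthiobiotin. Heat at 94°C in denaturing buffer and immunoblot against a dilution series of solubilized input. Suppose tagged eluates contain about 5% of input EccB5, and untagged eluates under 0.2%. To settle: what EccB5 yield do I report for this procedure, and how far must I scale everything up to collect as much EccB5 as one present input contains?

The quantity needed is the fraction of solubilized EccB5 that this procedure delivers to the eluate. Tagged eluates contain about 5% and untagged eluates under 0.2%, so recovery is more than 25 times background, and subtracting background leaves between 4.8% and 5%.

Formaldehyde could modify the lysines in the Twin-Strep-tag or bury it within cross-linked material, reducing capture. That would matter if I were estimating how much EccB5 is bound to MycP5 in living cells. Here, any such loss is already included in the measured 5%, and the larger preparation will be cross-linked in the same way, so no correction is needed.

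Collecting one present input's worth of EccB5 takes 1/0.05, or 20 times as much material. Using 4.8% gives about 21, a difference well within immunoblot error. To preserve recovery, I will increase culture, cross-linking and quench volumes, detergent buffer, avidin, resin, washes and elution together, keeping concentrations, cell density and incubation times unchanged. The spread among the three cultures will indicate how much margin to allow.

I will report an EccB5 yield of about 5% of solubilized input, with untagged background below 0.2%, and scale the whole preparation up about 20-fold.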